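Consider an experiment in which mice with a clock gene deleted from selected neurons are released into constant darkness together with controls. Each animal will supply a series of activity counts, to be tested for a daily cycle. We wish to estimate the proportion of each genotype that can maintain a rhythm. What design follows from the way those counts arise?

Counts reflect behavior as captured by one instrument, and a periodogram summarizes only the days supplied. Thus:

Fraction scored rhythmic = F(genotype, assay, prior lighting, time in darkness, window).

1. A difference in F isolates genotype only when the other four inputs agree. Match them.
2. Time matters even after matching. In one line lacking Bmal1 in vasopressin neurons, most mice lose detectable wheel rhythms after around 10 to 20 days. Early data miss this, so record about four weeks.
3. Pooling all days lets early cycles mask later loss. Test the last seven, inspect actograms, and divide rhythmic animals by animals scored. This practical window may overlook weak rhythms.
4. Detection needs signal, so require rhythmic controls and adequate running.
5. Most mice of that line seem weakly rhythmic on motion sensors. Whether assay or cohort and scoring differences explain this remains open, so wheel results alone cannot establish behavioral arrhythmicity.

Other mutants may not fade, and laboratories get differing results. Therefore, record your own line with and without wheels over identical days, and report each fraction with its assay and window.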